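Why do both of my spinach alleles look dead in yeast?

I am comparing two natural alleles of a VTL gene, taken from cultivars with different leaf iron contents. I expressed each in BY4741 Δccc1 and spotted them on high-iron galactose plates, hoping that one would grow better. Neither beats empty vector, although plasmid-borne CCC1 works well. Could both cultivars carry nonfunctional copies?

Best answer: Your plates cannot tell you that yet. BY4741 can hide plant VTL activity that is visible in the W303-derived strain DY150, and a working CCC1 control does not guarantee that you would detect a weaker transporter. Get DY150 Δccc1 plus its parent, remake your controls in them, and compare each allele with the empty-vector mutant on the same media. Hold off judging either allele until then. This effect is only sparsely documented, so spot your current strains alongside to learn whether it holds for spinach.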